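A fungal spore lying on an airway cell may barely take up wall dye, probably because the cell has stalled its germination. An assay that reads unstained spores as engulfed then reports uptake that never occurred.

Similarly, fly cells far into induced death lose a stress reporter, probably through the death process itself. After a long killing pulse, only the survivors appear to have responded. In both cases, the process under study weakens the signal used to follow it.

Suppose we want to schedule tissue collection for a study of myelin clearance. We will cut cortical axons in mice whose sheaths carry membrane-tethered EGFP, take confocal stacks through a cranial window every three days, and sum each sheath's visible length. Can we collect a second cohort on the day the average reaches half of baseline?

This schedule also trusts a label on something that is deteriorating, so fading can pass for removal. The sheath corresponds to the spore or dying cell, and EGFP to its signal. Sheaths without axons can become bright pieces joined by thin, dim membrane, which two-photon imaging detects and confocal can miss, probably because of detection limits. Subtracting those stretches would probably overstate loss and set collection too early.

Build the time course with two-photon excitation at 920 nm. Choose power and threshold on sheaths that have already lost their axons, count dim connections as sheath, and subtract only shortened ends and signal-free gaps over about 1.5 µm. Take the collection day from that curve.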